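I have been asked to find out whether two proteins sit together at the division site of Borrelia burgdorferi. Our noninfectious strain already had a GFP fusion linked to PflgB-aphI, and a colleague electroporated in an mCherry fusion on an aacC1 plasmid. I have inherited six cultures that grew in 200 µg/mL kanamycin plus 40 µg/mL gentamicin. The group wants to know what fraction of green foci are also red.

PflgB-aphI alone can raise the minimum inhibitory concentration of gentamicin about fourfold, to around 80 µg/mL. My cultures could therefore contain untransformed cells, which I would misread as showing poor colocalization.

Before imaging, I will test the GFP parent and a known aacC1 strain in twofold gentamicin dilutions, since the threshold may vary by background. I need a dose of at least 80 µg/mL that stops the parent and comfortably spares the control. Then I will passage all six cultures at that dose beside the parent, keeping kanamycin unchanged, and image only PCR-confirmed survivors.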